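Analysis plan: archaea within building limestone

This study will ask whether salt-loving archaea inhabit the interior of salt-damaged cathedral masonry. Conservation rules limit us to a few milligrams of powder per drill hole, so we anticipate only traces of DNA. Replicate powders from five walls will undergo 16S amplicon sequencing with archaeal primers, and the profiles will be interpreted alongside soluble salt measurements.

Claims of habitation will rest on a comparison with blanks processed for this study. Deep subsurface surveys recover archaea from extraction blanks, and should that DNA originate in the laboratory, our stone extracts might receive some as well. Simply deleting published contaminant genera would leave every unlisted archaeon in place, wherever it arose, with a larger share of the reads.

Three extraction blanks and three no-template reactions will share the powders' reagent lots and archaeal primers. All will be sequenced regardless of gel appearance. We will also sequence drill-bit rinses and blanks from tubes opened at each wall, in an attempt to capture material introduced on site.

Counts of each exact sequence variant will be compared between powders and controls before any filtering. A variant represented comparably in blanks, or lacking valid controls, will be reported as having an unresolved origin, even if it is a halophile from the saltiest wall. We will describe a wall as probably colonized only when a variant recurs in its powders and is absent from both laboratory and site controls.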